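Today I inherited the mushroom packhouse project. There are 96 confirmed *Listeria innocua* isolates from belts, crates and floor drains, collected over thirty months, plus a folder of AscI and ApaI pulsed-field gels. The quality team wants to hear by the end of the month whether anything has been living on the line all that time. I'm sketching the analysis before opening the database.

It would be tempting to tidy up by discarding records without two good lanes. With this species, though, ApaI failure can run through an entire clone, so I might throw away exactly the long-term inhabitant they're asking about.

A decent AscI pattern will therefore be enough for inclusion, and I'll cluster on those (Dice, UPGMA, 1.5% tolerance). Then I'll lay any ApaI failures against clusters and gel dates. One cluster failing on many dates would suggest the strain itself. I need my own count, as little is known about how widespread this is.

Each failure gets a single retry with a fresh plug and a control I know ApaI digests. Provided the control behaves and AscI cuts that plug, another failure goes into the type name as "ApaI non-typeable". The isolate stays.

I'll call a type persistent if it spans six months or more, asterisk those supported only by AscI, and send early and late representatives for sequencing. My report should also say that returning crates could keep bringing a strain back.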